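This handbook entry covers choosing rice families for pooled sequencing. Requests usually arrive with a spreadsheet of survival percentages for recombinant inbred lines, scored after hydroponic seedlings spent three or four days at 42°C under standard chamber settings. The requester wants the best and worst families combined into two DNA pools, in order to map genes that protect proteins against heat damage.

Survival after days of severe heat partly measures water retention, because rice shoots can dehydrate fatally while their roots are submerged. Pools chosen from one humidity may therefore map stomatal traits.

1. Retrieve the chamber logs to assess drying stress. Vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C.
2. Before pooling, retest parents and candidate families at 65% and near-saturated humidity, replenishing the solution. This matters most, since humid air limits dehydration and can raise survival despite reduced cooling.
3. Pilot the duration, because uniform death or survival conceals differences. Use about 50 seedlings per group in three independent runs, scoring after ten days of recovery.
4. Build the pools from families that still differ near saturation, since they are likelier to differ in cellular protection. Treat advantages that shrink there as evidence of water retention.
5. Verify that interpretation with leaf water content and leaf and solution temperatures, because the humidity effect is documented in very little genetic material.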